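One phosphate is enough to give a band when a certain myosin light chain mutant is blotted with an antibody supposed to require two. I gather that the antibody probably recognises mainly that one site, which is rarely modified alone in native protein.

Then there is QUMA-1, a dye selective for four-stranded RNA in human cells. In malaria parasites much of its glow comes from DNA, probably at chromosome ends. I see common logic despite the different chemistry: selectivity holds only against the competitors originally present.

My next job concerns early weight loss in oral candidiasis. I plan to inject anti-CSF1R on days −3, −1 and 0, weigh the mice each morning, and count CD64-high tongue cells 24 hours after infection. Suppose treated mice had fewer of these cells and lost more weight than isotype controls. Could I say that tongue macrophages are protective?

I too would be trusting selectivity among new competitors, and any extra target would be recorded under the expected name. My equivalent of the mutant protein or parasite DNA is the Langerin⁺ dendritic cell, which is CD64-high in the tongue. A falling count could therefore have me praising macrophages that never left.

Analogy can't tell me which cells go. The available evidence, though slim, says this four-day blockade takes out most Langerin⁺ dendritic cells and leaves Langerin⁻ macrophage-like cells near control numbers, for reasons unknown. With a systemic antibody, I couldn't even assign the weight effect to the tongue.

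I'll report it as an effect of blockade. To learn what is lost locally, I'll replace my CD64 definition with Langerin and CD11b subsets of CD45⁺CD11c⁺MHCII⁺ cells, count against beads, and confirm Langerin⁺ loss in epithelial sheets.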